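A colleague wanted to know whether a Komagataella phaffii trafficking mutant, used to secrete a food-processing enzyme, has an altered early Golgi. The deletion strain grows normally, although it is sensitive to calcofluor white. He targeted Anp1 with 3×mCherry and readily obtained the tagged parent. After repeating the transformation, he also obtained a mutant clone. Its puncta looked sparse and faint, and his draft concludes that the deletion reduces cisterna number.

The images do not yet support that conclusion, chiefly because Anp1 belongs to a pathway that appears impaired. It is a mannosyltransferase subunit kept in the Golgi by retrograde transport. Faulty recycling could deplete it from surviving cisternae, and a smaller tag would not help. A bulky tag may also weaken wall synthesis beyond what this mutant tolerates, even though the untagged strain grows well. His hard-won clone could carry a suppressor or a shortened tag.

He should settle on another marker before buying more primers.

1. List the mutant's defects. Calcofluor sensitivity already argues against tagging mannosylation machinery. Zymolyase sensitivity, underglycosylation or a thin mannoprotein layer would strengthen that argument.
2. Exclude the whole affected pathway. That removes Mnn9 and also Vrg4, which supplies these enzymes with GDP-mannose and so cannot serve as an independent control.
3. Favor a Golgi protein already tagged successfully in this mutant. In Saccharomyces ecm9Δ, the starting choice is Yol107w-3×EGFP, but any counterpart here needs its own validation. Changing to a red tag would require fresh checks of brightness, tolerance and location. Sec7 marks the late Golgi and cannot replace a cis marker.
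4. Transform parent and mutant side by side, including a locus known to accept tags, such as SEC7. If only the candidate fails, and only in the mutant, suspect a genetic interaction and switch markers. Establishing lethality would require tagging a heterozygous diploid and analyzing its spores, by tetrad dissection where practical.
5. Confirm that the new marker colocalizes with Anp1 in the parent. In both strains, compare it with Sec7 and measure total and punctate fluorescence before counting. Finally, restore the deleted gene and check that any difference reverses.

This concern comes from one deletion in one Saccharomyces background, with lethality inferred from failed construction. How often it applies elsewhere is unknown, so these controls must decide the matter for his strain.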